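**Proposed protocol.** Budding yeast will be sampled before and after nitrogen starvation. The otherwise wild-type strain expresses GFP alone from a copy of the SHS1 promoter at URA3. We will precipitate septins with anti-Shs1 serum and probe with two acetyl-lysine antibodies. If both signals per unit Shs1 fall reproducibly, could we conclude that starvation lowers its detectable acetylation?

**Comments.** A fluorescent marker in a modification assay raises the question of whether the measured protein has been altered. Fused to the Shs1 C terminus, GFP suppresses much of the acetylation signal, and the answer then is to purify untagged Shs1 through Cdc11.

That interference requires a physical attachment. Your GFP is a separate protein made from another locus, so the Shs1 on the blot is already native. The conclusion would stand, and the protocol can proceed.

1. Precipitate both samples with the serum.
2. Separate Shs1 from Cdc3 on a 7.5% gel.
3. Report each antibody's signal relative to recovered Shs1.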